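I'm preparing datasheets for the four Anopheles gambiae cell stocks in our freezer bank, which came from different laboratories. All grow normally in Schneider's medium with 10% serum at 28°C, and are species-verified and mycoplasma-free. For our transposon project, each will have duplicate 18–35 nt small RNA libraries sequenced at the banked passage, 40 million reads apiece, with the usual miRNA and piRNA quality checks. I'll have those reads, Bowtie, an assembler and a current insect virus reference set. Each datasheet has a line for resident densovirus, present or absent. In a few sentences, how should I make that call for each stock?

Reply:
Your depth and size range are ample for ordinary small RNA virus discovery, and a current reference set should include Anopheles gambiae densovirus. Strain differences could cost some Bowtie matches, but allowing mismatches and assembling contigs would largely cover that. Neither depth nor divergence seems likely to decide the call.

What matters more is whether an infected stock must produce the signal. Finding viruses through abundant 21 nt reads from both strands works well for RNA viruses, whose replication supplies Dicer with double-stranded RNA. A densovirus has a single-stranded DNA genome and replicates in the nucleus through DNA intermediates. Its small RNAs depend on overlapping or folded transcripts, and the mosquito densoviruses most relevant here transcribe their genes in one direction. A persistent infection could therefore carry plenty of genomes while yielding sparse, mostly sense reads that never assemble. Good miRNA and piRNA profiles would not expose that gap, and duplicate libraries would share it. Normal growth is no reassurance either, since these infections are often silent in culture.

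A few matching reads could also mislead in the other direction. Mosquito genomes can carry integrated viral fragments that generate piRNAs, so a patch of roughly 25 to 30 nt reads from one strand need not mean resident virus. Broad coverage with a 21 nt peak would be good evidence of infection, but its absence cannot safely support the word "absent".

I would make the call from DNA. Run densovirus PCR on each stock at the banked passage, targeting conserved parts of the nonstructural and capsid genes, with a host gene, a positive template and a blank as controls. Confirm positives on DNase-treated culture supernatant to distinguish packaged genomes from integrated fragments. Enter "present" for confirmed stocks and "absent, not detected by PCR" for valid negatives, keeping the reads as supporting evidence. Sequencing might well reveal an infection, but I am quite sure it should not certify a stock as clean.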